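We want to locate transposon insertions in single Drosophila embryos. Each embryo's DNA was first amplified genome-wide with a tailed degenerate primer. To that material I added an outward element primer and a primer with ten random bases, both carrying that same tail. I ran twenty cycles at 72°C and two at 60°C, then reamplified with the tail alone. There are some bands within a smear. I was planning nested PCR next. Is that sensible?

Nested PCR is the standard next step, and its drawback is extra primers and handling that sometimes buy nothing. That happens with untailed genomic DNA given only a few permissive cycles. There, background must acquire its tails through two inefficient degenerate priming events, against one for a junction, so distinct bands are usually already the desired ones.

Your template, though, was amplified genome-wide with the same tail. Fragments from all over the genome entered the reaction with both ends ready for the tail primer. They need no rare event, and trimming the permissive cycles will not remove them. Go ahead and nest.

Return to the amplified embryo DNA and enrich the flanks by linear cycling with an untailed element primer alone. Amplify with that primer plus the tail primer, dilute about a hundredfold, and repeat with a second untailed primer closer to the element's end. Include a tail-only control, and choose bands absent from it. Sequence from the inner primer, requiring the element's terminus before the flank. Finally, verify each site using a flanking primer paired with an element primer.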